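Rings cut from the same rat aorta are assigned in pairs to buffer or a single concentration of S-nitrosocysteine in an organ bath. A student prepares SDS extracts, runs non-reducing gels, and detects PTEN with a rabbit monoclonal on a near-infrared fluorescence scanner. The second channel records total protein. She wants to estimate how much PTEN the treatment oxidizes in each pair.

**Why might oxidized/(oxidized + reduced) mislead her?**

S-nitrosocysteine can create oxidized PTEN that binds antibody poorly, lowering the ratio however good the scanner is.

**What should she calculate?**

She should divide reduced-band fluorescence by total protein to obtain R, then calculate percent loss as **100 × (1 − R_treated/R_buffer)**.

**How can she confirm oxidation?**

She should split extracts among vehicle, 20 mM DTT, and 20 mM ascorbate. Restoration by DTT alone supports a disulfide, provided the ascorbate reduces a known S-nitrosothiol. This check matters because the evidence involves only one antibody and cell type.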